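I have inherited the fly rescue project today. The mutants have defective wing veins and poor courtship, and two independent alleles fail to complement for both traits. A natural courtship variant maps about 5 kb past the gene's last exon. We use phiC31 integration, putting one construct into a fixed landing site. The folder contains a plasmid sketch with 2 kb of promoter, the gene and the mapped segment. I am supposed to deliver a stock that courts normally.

This interval came from crossing strains and following their differences. Any enhancer they share left no signal, however essential it is. I therefore cannot use the map to set either end of my construct.

I will start with roughly 25–40 kb on each side, keeping the upstream flank long and including any neighboring gene that contains the interval. In worms I could co-inject overlapping fosmids. Here I need the span in one molecule, so I will find or assemble a large attB BAC.

I will put the BAC, the sketched plasmid and the marked empty vector into the same site. That last control matters because mini-white can affect courtship. I want at least three lines each and three assays per line, with wings and courtship scored separately.

If only the BAC rescues, I will trim each end and test a copy with my gene disrupted. If it fails, I will go wider or change landing sites. My distances are borrowed from one worm locus, so only trimming will tell me what flies need.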